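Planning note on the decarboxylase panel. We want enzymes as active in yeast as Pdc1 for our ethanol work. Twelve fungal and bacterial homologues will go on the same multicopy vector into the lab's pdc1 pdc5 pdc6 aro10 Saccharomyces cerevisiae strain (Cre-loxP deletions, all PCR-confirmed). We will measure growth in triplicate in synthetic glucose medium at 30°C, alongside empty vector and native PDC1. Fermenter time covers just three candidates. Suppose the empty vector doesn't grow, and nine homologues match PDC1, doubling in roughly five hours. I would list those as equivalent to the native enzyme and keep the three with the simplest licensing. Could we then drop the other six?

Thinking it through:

A strain lacking pyruvate decarboxylase is expected to fail on glucose, so a negative empty vector would make rescue good evidence that a homologue works. Background activity is a small concern with all three PDC genes and ARO10 deleted. Calling the enzymes equivalent requires something further, namely that growth rate still responds to decarboxylase activity in the range being compared.

The five hour doubling time argues against that. Healthy laboratory yeast doubles in roughly one and a half to two and a half hours in synthetic glucose at 30°C, and restoring PDC1 should bring this strain reasonably close. When the native enzyme and nine different homologues all settle at the same slow rate, the likeliest explanation is a shared limit elsewhere. It could be plasmid burden, a marker or nutrient limitation, or a host defect. Repeated Cre use can, for example, rearrange chromosomes between leftover loxP sites, and confirming each deletion by PCR does not establish that the rest of the genome is sound.

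Whatever the cause, any enzyme able to support that modest flux would tie with Pdc1, and multicopy expression makes it easier still for a weak one to do so. Triplicates would reproduce the tie precisely, while both controls would appear to have worked. The nine could plausibly differ severalfold in activity, so choosing by licence could discard the best.

The six should not be dropped on this evidence, and all nine should be listed only as complementing the deletion. Measure pyruvate decarboxylase activity per milligram of protein in extracts of these transformants, alongside PDC1, using the standard assay coupled to alcohol dehydrogenase. Licensing can then decide the three fermenter places among those that approach or exceed the native activity.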